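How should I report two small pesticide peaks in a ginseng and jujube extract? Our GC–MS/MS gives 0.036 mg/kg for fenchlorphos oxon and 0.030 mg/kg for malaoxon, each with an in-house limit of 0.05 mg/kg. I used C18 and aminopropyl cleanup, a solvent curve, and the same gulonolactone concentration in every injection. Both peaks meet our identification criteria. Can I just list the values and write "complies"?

Your software obtained those values by assuming that extract and solvent give the same signal per unit of pesticide. For fenchlorphos oxon, and also paraoxon-methyl, herbal extract can give only about half, despite the enhancement people expect of oxons. The protectant may itself produce this effect in matrix while benefiting other compounds.

Hold the lot, because 0.036 could mean roughly 0.07 mg/kg. Support for that factor is slim, so do not report the doubled figure or extend it to malaoxon.

To check both compounds, run triplicate solvent standards (A), spikes added after cleanup (B) and spikes added before extraction (C) at matching levels on either side of 0.05 mg/kg. Do this with and without gulonolactone, and deduct the unspiked signal. Poor B/A means the calibration or protectant needs changing, whereas poor C/B implicates sample preparation. Accept 70–120% for C/A with RSD up to 20%.

For whichever compound fails, try matrix-matched standards, standard addition or injection without protectant. Confirm the fix with a separate spike at the limit and remeasure before writing "complies". If you change the protectant for the whole panel, revalidate every analyte.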